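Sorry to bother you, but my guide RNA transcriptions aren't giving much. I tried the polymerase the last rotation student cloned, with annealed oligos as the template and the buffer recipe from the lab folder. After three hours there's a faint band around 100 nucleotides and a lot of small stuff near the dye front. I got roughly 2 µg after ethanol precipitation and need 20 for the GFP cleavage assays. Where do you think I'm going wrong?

I'd suspect the template first. Long oligos contain many faulty copies, and a poor start sequence gives short abortive products. Check that the promoter matches your polymerase, is fully double-stranded and, for T7, is followed by one or preferably two Gs. Then make a full duplex by PCR and purify it.

The enzyme or buffer could also be weak or contain RNase. Run your template and a known good one with both your reagents and a commercial kit. If only your template fails, remake it. If only the kit works, use that.

Try 100 µL with 1 to 2 µg template, 4 mM each NTP, 25 mM magnesium and fresh 10 mM DTT for four hours at 37 °C, which should exceed 20 µg. DNase-treat and column-purify before measuring, since leftover nucleotides inflate absorbance.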